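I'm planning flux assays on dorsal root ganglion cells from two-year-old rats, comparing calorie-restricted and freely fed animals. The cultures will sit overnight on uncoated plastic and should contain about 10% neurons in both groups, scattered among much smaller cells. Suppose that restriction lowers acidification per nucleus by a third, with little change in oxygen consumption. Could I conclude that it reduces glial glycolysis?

Best answer: You would be assigning a whole-well change to the most plentiful cell type. When sizes differ widely, the plentiful type may produce too little to account for the change at all. For glia alone to remove a third of your signal, they must supply at least a third initially. Otherwise you may be mislabelling a neuronal effect.

In overnight cultures from ordinary adult rats, non-neuronal cells can barely register in either readout, probably because neurons are so much larger. Old ganglia could differ, but you needn't purify neurons to find out.

For each diet, wash the loosely adherent neurons from sister wells shortly after plating. Assay these alongside mixed wells next day, and confirm with NeuN and DAPI that ample non-neuronal cells remain. Scale their background-corrected rates to the mixed wells' non-neuronal count. A share far below a third in freely fed animals would point towards the neurons.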